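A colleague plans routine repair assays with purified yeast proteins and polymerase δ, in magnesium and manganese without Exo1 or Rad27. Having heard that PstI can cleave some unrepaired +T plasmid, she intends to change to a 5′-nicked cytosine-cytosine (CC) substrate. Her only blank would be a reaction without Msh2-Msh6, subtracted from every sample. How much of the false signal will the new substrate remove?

She should make the change to CC and measure what remains in a reaction missing only polymerase. The background should fall, but nicked CC duplexes are still cleaved weakly, so she cannot count on zero or on a fixed percentage reduction.

At an unrepaired +T site, PstI nicks the strand that lacks the extra base. A second nick close by on the opposite strand, most likely made by Mlh1-Pms1, turns a small share of the plasmid into apparent product. Her proposed blank could miss this, since removing Msh2-Msh6 disables the nicking machinery. The same goes for removing Mlh1-Pms1, PCNA or RFC.

The replacement control should contain all four of those proteins, plus RPA, substrate, nucleotides and metals. She should treat 100 ng of DNA from each reaction with the linearizing enzyme and 2 units of PstI at 37 °C for an hour. Dividing the fragment signal by the sum of fragment and full-length linear signals, then multiplying by 100, gives percent cleaved.

Any fragments in that control call for a repeat with endonuclease-dead Mlh1-Pms1. Their loss implicates the endonuclease, whereas their survival points toward the DNA preparation, the digest or impure proteins. A clean control means that this artifact needs no correction.

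Her planned subtraction has a further fault that changing the mispair will not cure. Polymerase δ can regenerate the site by displacing the nicked strand, independently of mispair recognition. On this substrate yeast Msh2-Msh6 suppresses displacement, so her blank may contain more of it than her samples do, and subtracting it could erase real repair. Msh2-Msh6(F337A) retains the suppression while being defective in mispair binding, and so tests whether her signal depends on recognizing the mispair.

The plan should proceed on CC with the subtraction dropped, and with raw complete, no-polymerase and F337A values reported side by side.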